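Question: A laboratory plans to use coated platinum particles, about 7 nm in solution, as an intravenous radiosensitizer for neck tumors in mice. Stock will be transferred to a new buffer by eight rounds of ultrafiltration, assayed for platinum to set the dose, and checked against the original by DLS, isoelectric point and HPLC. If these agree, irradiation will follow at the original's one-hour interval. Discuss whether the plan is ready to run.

Model answer: Losses on the membrane will not cause underdosing, because platinum is assayed afterward.

It matters, though, which particles are lost. A separation step can reshape a size distribution without much moving a measurement dominated by its large end. If elimination depends steeply on size, apparently identical preparations then behave differently in the body.

Here the separation is repeated ultrafiltration, the measurement is DLS, and the steep dependence is renal filtration at roughly 6–8 nm. Preferential loss of small particles would slow clearance, leaving platinum in the vessels and normal tissues of the neck at one hour. This mechanism is proposed rather than proven, and for platinum it is grounds for a check.

The plan is therefore incomplete, since agreement in DLS, isoelectric point and retention does not prove equivalent pharmacokinetics. The laboratory should size both preparations by Taylor dispersion, which should expose a 1–2 nm shift if there is one. In either case it should follow both at treatment dose in this model, at 1, 4 and 24 hours and 7 days, with at least three mice each. Platinum should be measured in blood, tumor, neck tissues and clearance organs, and irradiation scheduled for when blood and neck levels have fallen but tumor levels remain high.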